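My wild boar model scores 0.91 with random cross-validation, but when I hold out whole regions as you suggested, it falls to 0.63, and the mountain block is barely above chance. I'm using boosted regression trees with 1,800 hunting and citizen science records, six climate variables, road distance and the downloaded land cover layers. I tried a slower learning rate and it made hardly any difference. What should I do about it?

Treat 0.63 as your current estimate for new regions, and work on the records before tuning further. Random folds put near neighbours in both training and test sets, which flatters the score. Most likely the model has learned where people hunt and report boar, and a slower learning rate cannot fix that.

I would make these changes in order, keeping the same folds:

- Correct for recording effort. Thin to one record per 2 to 5 km, and draw background points from records of other large mammals or from areas with hunting returns. Drop road distance, which often measures access, and remove hunting records placed at district centres. Fit each source separately and test it on the other, since poor agreement suggests source bias.
- Check for extrapolation, the likeliest explanation for the mountains. Trees predict flat responses beyond their training range, so lowland data say little about cold, snowy sites. Make a MESS map for that block using the remaining regions as the reference. If much of it is negative, you need mountain records in training, so also test with smaller blocks, perhaps 50 km, that spread mountains across folds.
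- Simplify the model. Use a tree depth of 2 or 3, about three climate variables, and a few merged cover classes such as forest and crops. Choose the number of trees using spatial folds. If a simple GAM transfers better, the trees were fitting local detail.

Start with the MESS map and a run without road distance, as both are quick. Errors concentrated in unfamiliar conditions indicate extrapolation, while errors in familiar conditions point to bias or overfitting.

Do not expect to recover 0.91. Boar are generalists, and separating presences from background within an occupied region is hard. If you only need a map of the sampled area, the smaller blocks are the more relevant test. If the mountains still fail, mark them as unreliable and seek camera trap or hunting effort data there.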